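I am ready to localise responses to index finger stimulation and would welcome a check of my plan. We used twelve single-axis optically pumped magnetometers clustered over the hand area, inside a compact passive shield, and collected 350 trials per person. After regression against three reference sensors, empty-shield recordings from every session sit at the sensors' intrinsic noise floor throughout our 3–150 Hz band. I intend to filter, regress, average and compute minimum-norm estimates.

Your plan is suitable as it stands. With a small array in a passive shield, the thing to check is whether substantial interference survives reference regression. When it does, homogeneous field correction, which projects out spatially uniform fields, can improve signal-to-noise ratio (SNR) even while halving the response. Your regressed recordings already reach the intrinsic noise floor, however. The projection would sacrifice brain signal with almost no interference left to remove, so leave it out.

Notch out the mains, filter at 3–150 Hz, discard bad channels and regress the references from each scalp channel. Epoch, estimate the noise covariance from the baselines, and average. Compute the minimum-norm solution with the ordinary lead field.

Report SNR as the absolute difference between the peak and baseline means, divided by the baseline standard deviation. Look for an early maximum near the central sulcus opposite the stimulated finger. Finally, map the norm of each cortical location's lead field, and distrust effects where that sensitivity is low, particularly at the edge of your array.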